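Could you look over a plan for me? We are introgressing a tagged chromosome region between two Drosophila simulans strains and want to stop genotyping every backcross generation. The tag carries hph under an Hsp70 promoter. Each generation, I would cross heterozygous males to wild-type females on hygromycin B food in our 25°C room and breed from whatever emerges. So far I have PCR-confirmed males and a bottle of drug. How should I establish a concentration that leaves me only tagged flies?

Establish the concentration together with a heat shock schedule. Hsp70 is only weakly active at 25°C, and although that leak can suffice for G418, puromycin or blasticidin, it can fail for hph. If you vary dose alone, the food that kills untagged larvae may kill tagged ones too, while weaker food lets escapers into your next backcross.

1. Dry vials containing 8 mL of food overnight, and poke about 20 holes three-quarters of the way down.
2. Add 160 µL of aqueous hygromycin B at 50 times each final concentration, including a water-only series. Allow 48 hours for soaking.
3. Test both your backcross and the untagged recipient strain at every dose, heated and unheated, with four vials per condition. Start each with three pairs at 25°C on day 0.
4. After 24 hours, stand the heated set in a 37°C bath for 30 minutes, then return it to 25°C. Submerge only three-quarters of each vial, so that eggs and larvae warm up while the parents have a refuge.
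5. Repeat on days 3, 5 and 7, then remove all parents. Count emerging adults through day 21.
6. Divide each drug count by the water-only count for the same cross and heat treatment. This keeps losses from heat out of your estimate of drug survival.
7. Take the lowest dose that kills every untagged fly while leaving the backcross near 50%, and confirm by PCR that all survivors carry the tag. A much lower value points to too little induction or too much drug.

The hygromycin evidence rests on one cassette at one site, so treat this schedule as a starting point in your flies. Your water-only vials will show how well they tolerate the heat. Drop the shocks only if the unheated series shows that your insertion protects carriers without them.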